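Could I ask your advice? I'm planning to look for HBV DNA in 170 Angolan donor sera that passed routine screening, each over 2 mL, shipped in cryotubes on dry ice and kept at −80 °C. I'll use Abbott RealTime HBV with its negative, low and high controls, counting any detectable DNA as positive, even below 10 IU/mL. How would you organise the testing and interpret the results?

Counting signals below 10 IU/mL makes carryover worth considering. However, these sera presumably tested HBsAg-negative, so strongly positive specimens should be rare, and amplification is read in sealed plates. The high control is the main predictable source. Contamination would have to affect several samples to rival a plausible, roughly estimated prevalence of a few percent in this endemic setting. That is unlikely with clean negative controls and no clustering beside strong positives.

Sampling near the detection limit matters more, because a genuinely infected serum may test positive only intermittently. A negative repeat therefore does not disprove the first result.

The plan is sound. Each serum should be thawed once, mixed and aliquoted away from amplified material, then tested individually using the 0.5 mL protocol, with all three controls per run and a valid internal control. The remaining volume allows fresh extraction of positives, plus anti-HBc and anti-HBs testing. Signals below 10 IU/mL should count as detected but unquantifiable, with initial and repeat-confirmed proportions both reported. DNA with negative HBsAg most likely indicates occult infection, particularly if anti-HBc is present, while seronegative cases need follow-up to distinguish early infection. The blood service should be notified of positives.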